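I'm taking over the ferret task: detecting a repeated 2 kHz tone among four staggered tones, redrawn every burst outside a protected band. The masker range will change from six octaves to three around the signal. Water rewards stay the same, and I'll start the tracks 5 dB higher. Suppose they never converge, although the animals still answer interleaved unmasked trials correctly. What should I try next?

Poor motivation is the usual suspect, but ferrets that get the unmasked trials right are still working.

What interests me is that the same few distractors will be drawn from a smaller pool, all nearer the target. When detection depends on picking something out of changing company, that can cost much more than the added energy implies, probably because the target stops standing out. Here the tone could lose its distinctness among the maskers, leaving my starting level below threshold. I might then retrain or drop animals that simply can't find it.

In humans, this narrowing can raise thresholds by roughly 20 dB with the protected band untouched, making the masker as effective as tones at the signal frequency. For ferrets that is only a suspicion. So I'll first measure each animal in quiet, then with four tones within a third of an octave of 2 kHz, at the usual level and timing. I'll start the narrow-range tracks comfortably above that second threshold, raise the ceiling within safe limits, and interleave broad-range tracks. If I'm right, the narrow tracks should settle near that reference.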